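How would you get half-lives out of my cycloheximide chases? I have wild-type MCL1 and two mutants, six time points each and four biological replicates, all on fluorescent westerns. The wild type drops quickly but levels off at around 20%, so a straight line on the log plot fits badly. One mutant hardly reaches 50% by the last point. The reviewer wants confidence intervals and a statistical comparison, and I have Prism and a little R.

I'd fit an exponential decay with a plateau to the unlogged data, one curve per biological replicate, and compare the resulting rates. Prism can do all of it.

1. Divide each background-subtracted band by total protein or a stable loading control, then express it as a percentage of that replicate's time zero.

2. Give each replicate its own column and choose "One phase decay", with Y0 fixed at 100, K positive and the plateau at or above zero. Check the residuals for systematic misfit.

3. Constrain the slow mutant's plateau, because its data probably can't define one. Fix it at the wild-type value, then repeat with zero to show how much that assumption matters. Let the other mutant's plateau float if it clearly levels off.

4. Calculate each half-life as ln(2)/K. This describes the degradable pool, so with a 20% plateau it is the time to reach 60% remaining. Also report the time to 50% where the data reach it.

5. Log-transform the four half-lives per construct, calculate the mean and 95% confidence interval, and back-transform to get a geometric mean with its interval.

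6. Compare the log half-lives by one-way ANOVA with Dunnett's test against wild type, matching by experiment if the constructs were run together. Report fold changes with intervals and adjusted P values.

If the slow mutant's fits are unstable, report its time to 50% as around or beyond the last time point, and compare the area under each replicate's curve with the same ANOVA. That needs no extrapolation and is also the better comparison if plateaus differ. A mixed model using nlme in R can help with noisy replicates, but you probably won't need it.

Show the individual points with the fitted curves, and state your constraints. Before calling the 20% a stable pool, check a knockdown lane (or empty vector, for tagged MCL1), since background can produce the same floor.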